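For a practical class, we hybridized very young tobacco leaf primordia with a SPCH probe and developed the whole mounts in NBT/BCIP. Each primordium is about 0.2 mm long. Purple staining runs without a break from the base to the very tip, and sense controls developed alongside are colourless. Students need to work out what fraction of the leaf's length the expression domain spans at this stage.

Specific precipitate marks expression, so the stained span cannot exceed the true span, which cannot exceed the leaf's length. The first two can differ when scattered expressing cells go undetected beyond the stain's edge, and locating that boundary then requires amplified fluorescence and confocal imaging. Here the colour already reaches both ends, leaving nowhere for a longer domain to extend. The blank sense controls support its specificity. Use the existing preparations and divide stained length by primordium length, which gives 1. This describes the domain's reach, without implying that every cell expresses SPCH.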